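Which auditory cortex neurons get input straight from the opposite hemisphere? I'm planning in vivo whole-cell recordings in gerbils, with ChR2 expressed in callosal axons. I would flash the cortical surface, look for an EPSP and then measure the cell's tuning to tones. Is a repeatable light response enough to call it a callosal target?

Best answer: These EPSPs arise when illuminated axons release glutamate onto your cell, or onto neighbors that fire and excite it in turn. Either route can be repeatable.

In the motor cortex of living mice, early responses withstand topical TTX while later, probably relayed, ones disappear. That is a starting point for gerbil auditory cortex, where you'll need to validate it.

Give 2 ms flashes at 20 mW over a 400 µm spot, and measure the delay from light onset to 10% of peak. Apply 1 mM TTX to the surface, verify that spiking has stopped, and flash again. Persisting EPSPs mark connected cells.

Mice may not need 4-AP for this. Test yours by adding 100 µM alongside TTX in several cells, particularly those that fell silent. Keep it if any EPSP recovers, and drop it if none does and early responses persisted without it.

Then choose your own pre-drug latency boundary between the classes. If they overlap, apply drugs after each tuning measurement. If they separate, keep the light unchanged and infer subsequent connections from latency.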